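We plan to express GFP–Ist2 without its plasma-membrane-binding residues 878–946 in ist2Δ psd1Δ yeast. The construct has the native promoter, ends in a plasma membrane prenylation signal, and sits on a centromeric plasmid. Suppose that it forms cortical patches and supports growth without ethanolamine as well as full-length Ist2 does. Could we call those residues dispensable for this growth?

Best answer: Cutting out one function can take a second with it, confusing the interpretation. Removing GFP's lysines to prevent degradation, for example, also leaves less protein, possibly through misfolding.

With Ist2, the extra damage seems to require a long tail left loose at one end. A bare truncation can mislocalize and apparently aggregate instead of spreading through the ER. Labs report mixed results, so anyone using that version should check it by imaging.

Your tail, though, finishes in a prenyl anchor. It remains attached at both ends, which is the arrangement that rescues the truncation. Run the comparison as planned, and read equal growth in the ordinary way: those residues are dispensable in this assay when another anchor takes their place. Keep that qualification in your conclusion, since your construct still tethers.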